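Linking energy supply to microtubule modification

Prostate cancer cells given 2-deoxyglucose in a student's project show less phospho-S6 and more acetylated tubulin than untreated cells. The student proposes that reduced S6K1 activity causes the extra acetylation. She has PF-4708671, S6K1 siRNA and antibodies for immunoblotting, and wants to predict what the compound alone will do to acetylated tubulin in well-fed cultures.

The expected direction is downward, although shared loss of phospho-S6 suggests otherwise. Phospho-S6 reports what the kinase does and says little about the state of the kinase itself.

Begin by comparing the amount, activity, phosphorylation and location of S6K1 under each treatment. Energy stress suppresses mTORC1, producing inactive S6K1 with little phosphate at Thr389. PF-4708671 produces inactive S6K1 with excess phosphate there, which reportedly favors nuclear residence. In the current model, acetylation is supported by the dephosphorylated protein in the cytoplasm. Stress supplies that form, whereas the compound depletes it and so acts like loss of S6K1.

Next, vary the dose at roughly three hours, and vary the duration at roughly 10 µM. Give every sample a vehicle partner, and treat separate dishes with 2-deoxyglucose. Probe the same extracts for three pairs: phospho-Thr389 and total S6K1, phospho-S6 and total S6, and acetylated and total α-tubulin. Assess inhibition from the S6 pair, because Thr389 phosphorylation rises even when the compound works.

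For each sample, calculate R as acetylated tubulin divided by total tubulin. Fold change is R for the treatment divided by R for its control. No standard magnitude exists. Check for values below one with the compound, accompanied by less phospho-S6 and more phospho-Thr389. Stress should give values above one, with both phosphorylation signals reduced. Then compare S6K1 depletion and restoration, bearing in mind that S6K2 may mask part of the loss.

The drug prediction has been examined in only one cell line, and the mechanism is unproven. A catalytic requirement or another drug target could also explain a decline. To distinguish them, treat cells lacking S6K1, measure the kinase in nuclear and cytoplasmic fractions, and test which of the kinase-dead, non-phosphorylatable and phosphomimetic forms restores acetylation. None of these outcomes can be assumed.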